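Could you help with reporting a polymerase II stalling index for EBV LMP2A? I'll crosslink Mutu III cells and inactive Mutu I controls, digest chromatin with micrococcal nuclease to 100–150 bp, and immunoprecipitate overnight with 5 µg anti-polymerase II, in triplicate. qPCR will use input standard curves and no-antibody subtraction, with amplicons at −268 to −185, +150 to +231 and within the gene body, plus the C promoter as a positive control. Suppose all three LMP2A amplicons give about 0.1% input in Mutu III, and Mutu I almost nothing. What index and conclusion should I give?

The arithmetic is simple: 0.1% at the promoter divided by 0.1% in the gene body gives about 1. Before calling that an absence of stalling, I need to ask which polymerases these amplicons can detect.

Formaldehyde fixes polymerase where it sits, and a paused enzyme usually sits around +20 to +60. Micrococcal nuclease then solubilises the chromatin, but it also cuts that polymerase away from the neighbouring DNA. A fragment amplifies only if it contains the whole amplicon. A 150 bp fragment containing +150 to +231 can reach back only to about +81, and one containing −268 to −185 can reach forward only to about −118. Neither includes the start site or the usual pause position. With longer sonicated fragments, a peak would spill into the flanking amplicons, but here even a large one could be almost invisible. Some residual longer fragments would not make the ratio reliable.

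I also wonder about the nuclease preferentially destroying exposed promoter DNA. Input normalisation corrects much of that unequal representation, although overdigestion could leave protected pieces too short to amplify. This is secondary to the gap, but it matters when designing a replacement assay. The no-antibody subtraction and near-empty Mutu I signal argue against simple sticking to beads, and a positive C promoter would show that the immunoprecipitation works. None of them tests the missing interval.

I would report a flanking-to-body ratio of about 1, with polymerase detected at the sampled LMP2A sites in Mutu III but barely in Mutu I, and state that promoter-proximal stalling was not determined. To obtain a true stalling index, I would run short amplicons of roughly 60–70 bp across the start site and pause region, including about +10 to +75, on the remaining ChIP DNA, or repeat with sonicated chromatin. I would then divide that signal by the gene-body value.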